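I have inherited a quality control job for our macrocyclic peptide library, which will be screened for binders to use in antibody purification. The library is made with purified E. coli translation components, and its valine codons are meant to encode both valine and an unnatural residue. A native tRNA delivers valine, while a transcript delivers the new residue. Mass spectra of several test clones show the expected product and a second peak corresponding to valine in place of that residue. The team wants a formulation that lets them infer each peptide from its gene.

Paired peaks like these arise when two differently loaded tRNAs deliver residues at one codon, with each finished peptide recording which one won. Recharging of the transcript with valine could also produce them, so my test must exclude that.

I suspect the uneven pairing. Native tRNAs can take a transcript's codon even through a mismatch, probably helped by their modifications. Simply switching to hyperaccurate S12 ribosomes would leave gaps. They reject an anticodon G opposite a third-position A, but tolerate C opposite A and the expanded reading of uridine 5-oxyacetic acid. I will therefore make every competing valine tRNA a transcript and use those ribosomes as well.

To qualify this set, I will load each tRNA separately with its own valine isotopologue. After pooling, I will derivatize an aliquot, digest it with nuclease P1 and verify equal amounts of the charged species by mass spectrometry. Each of the four codons gets its own reporter, translated for 30 minutes at 37 °C with about 5 µM of each tRNA. Free valine and valyl-tRNA synthetase stay out, which prevents recharging.

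Wherever peptides lie within four daltons, I will subtract the natural isotope overlap. A tRNA's share is then its corrected peak intensity divided by the total for all competitors. Codons go to their dominant readers, and I will confirm the product mass from one template combining them.

Next comes the real unnatural residue, which can shift the contest. I will begin at 10–15 µM per tRNA and move any that loses its codon toward 30 µM. Library planning should allow for yields of about a quarter of normal.

Support for this approach extends only to leucine and valine in vitro, and a valine codon can remain substantially shared. If my reporters show that, I will leave the codon out of the library.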